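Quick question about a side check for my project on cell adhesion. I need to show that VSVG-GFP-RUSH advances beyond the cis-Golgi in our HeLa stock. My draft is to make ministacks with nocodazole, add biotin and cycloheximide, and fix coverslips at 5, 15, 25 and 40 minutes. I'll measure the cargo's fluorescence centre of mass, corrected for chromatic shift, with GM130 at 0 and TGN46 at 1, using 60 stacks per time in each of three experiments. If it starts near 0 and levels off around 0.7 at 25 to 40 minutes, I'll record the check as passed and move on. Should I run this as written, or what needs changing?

Nocodazole does more than separate the Golgi into measurable stacks, since it also removes the tracks for long-range transport and alters adhesion. But ministacks form beside ER exit sites and continue to carry cargo, and I am not measuring adhesion on these coverslips. Any slowing would make the check harder to pass, so I don't see a false positive coming from there.

Biotin releases the cargo, and traces in the medium could let some escape early. If that were substantial, though, my first time point would already sit well along the axis, and I require it to start near zero. Cycloheximide stops all protein synthesis, but forty minutes is unlikely to deplete the transport machinery, and it usefully limits fresh cargo arriving at the cis face. GFP can dim in acidic compartments, which would if anything underweight the trans side and understate the advance.

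Then I consider the ruler. Chromatic shift is corrected, and a residual offset would not grow with time after biotin. TGN46 cycles through other compartments, so its centre is an imperfect landmark, but that mostly affects the exact scale and would hardly create a large separation between cargo and GM130. Sixty stacks per time in three independent experiments should comfortably distinguish zero from 0.7.

Does stopping short of 1 matter? Cargo leaves the stack as well as crossing it, so the remaining fluorescence need never centre on TGN46. The plateau cannot tell me the exit site or the transport mechanism, but I am claiming neither. Even selective loss from the cis side could only leave a centre at 0.7 if cargo were present beyond it.

I'll run this as written. If the cargo starts near 0 and settles around 0.7, I can be confident that it advances beyond the cis-Golgi in our HeLa stock, and I'll record the check as passed and move on.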